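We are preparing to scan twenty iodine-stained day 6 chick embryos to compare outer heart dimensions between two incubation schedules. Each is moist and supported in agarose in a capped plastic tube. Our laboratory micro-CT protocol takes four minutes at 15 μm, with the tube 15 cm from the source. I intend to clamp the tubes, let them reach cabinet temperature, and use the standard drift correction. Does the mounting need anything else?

Go ahead with your rigid mount, settling period and standard correction. Extra protection becomes worthwhile in submicron work, where delicate tissue sits beside the source for hours and radiant heat can blur or deform layers one cell thick. For that job, you would wrap the tube in layers of reflective Mylar and embed in cocoa butter, which gives a smooth background even near 0.5 μm despite being crystalline. Your embryos spend four minutes 15 cm away, so source heating should be negligible for the dimensions you want.

1. Keep fixation, stain concentration and staining time identical between groups. Preparation can shrink tissue, and unequal treatment could imitate an incubation effect.
2. Check that the agarose holds each embryo still, and leave the cap on to prevent drying.
3. Clamp the tube and confirm that the heart stays in view, with the holder clear of obstructions, through a whole turn.
4. Let the mount reach cabinet temperature, allowing longer for refrigerated samples. On the first specimen, take two projections at the same angle a few minutes apart. If they differ, look for a loose clamp or slipping gel, or wait longer.
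5. Run your four-minute protocol with the same settings throughout, alternating embryos from the two groups.
6. Reconstruct with the usual drift correction, and inspect the first volume for doubled edges before continuing with the batch.
7. Outline the hearts by one consistent rule and measure between the same landmarks, preferably without knowing the group.

Report the values as dimensions of fixed, stained hearts. If you need to estimate shrinkage, measure a spare optically before staining and again by CT, since even a crisp image can show a shrunken organ. These scans will not resolve the endocardium as a single-cell layer, but your comparison does not depend on it.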